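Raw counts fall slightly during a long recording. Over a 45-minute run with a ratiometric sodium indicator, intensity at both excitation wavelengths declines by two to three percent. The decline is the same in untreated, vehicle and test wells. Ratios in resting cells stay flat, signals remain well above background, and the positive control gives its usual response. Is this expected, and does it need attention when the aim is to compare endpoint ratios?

Yes, this is expected, and it needs no correction for comparing endpoint ratios. A loss of two to three percent over 45 minutes is typical of mild photobleaching or slow dye leakage.

Because both wavelengths fall together, the loss cancels in the ratio, as your flat resting values confirm. The matching decline across groups gives no sign of treatment bias, and the positive control shows that the assay is responding normally.

Carry on with the same settings, subtract background at each wavelength before calculating ratios, and compare wells at the same time after addition. Note the usual decline in your protocol as a reference for future runs.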